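A biochemist measuring oxidised glutathione in blood would naturally assume that an extraction solvent is gone once its layer is discarded. Yet after chloroform extraction, the enzyme reaction used for measurement can run at less than half speed, probably because some chloroform stays dissolved. Standards that never meet a solvent give no warning of its effects.

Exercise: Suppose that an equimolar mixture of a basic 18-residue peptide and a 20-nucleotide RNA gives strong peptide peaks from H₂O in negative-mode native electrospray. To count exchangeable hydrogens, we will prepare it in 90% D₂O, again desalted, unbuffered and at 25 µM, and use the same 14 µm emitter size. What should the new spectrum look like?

Solution: The prediction involves carrying a response measured in one liquid over to another. That is unsafe whenever the liquid takes part in generating the signal. The H₂O mixture is our untreated standard, D₂O stands where chloroform stood, and ion formation replaces the enzyme reaction. Anyone expecting the same peaks at higher masses might blame their absence on precipitation.

The analogy cannot tell us which peaks will suffer. In negative-mode electrospray from wide emitters, a high D₂O content can nearly extinguish a basic peptide's signal while leaving RNA largely alone, probably by increasing sodium adduction. Expect mass-shifted RNA and little or no peptide, despite desalting.

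The biochemist can change solvents, but our experiment needs deuterium. Run matched aliquots at 0, 10, 25, 50 and 90% D₂O in both polarities. Look for a steeper loss in negative mode and growing adduct ladders spaced about 21/z to 22/z apart. Then switch to roughly 1 µm emitters, which should bring back part of the peptide signal.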